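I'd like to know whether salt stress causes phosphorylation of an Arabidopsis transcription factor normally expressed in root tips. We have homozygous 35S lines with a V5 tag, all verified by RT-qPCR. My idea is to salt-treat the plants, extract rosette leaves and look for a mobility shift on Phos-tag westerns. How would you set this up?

Start with an ordinary V5 blot of root tips, rosettes and corresponding wild-type samples, because seeing a shift requires a band. Even under 35S, a factor may persist where it is natively expressed yet be degraded in leaves. This varies between proteins, so let that blot choose the tissue for your salt experiment.

Should rosettes show nothing, changing buffers cannot undo earlier degradation. Split live leaf protoplasts from your line between 50 µM MG132 and DMSO, then blot at zero, two and four hours. Signal only with MG132 suggests proteasomal removal.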